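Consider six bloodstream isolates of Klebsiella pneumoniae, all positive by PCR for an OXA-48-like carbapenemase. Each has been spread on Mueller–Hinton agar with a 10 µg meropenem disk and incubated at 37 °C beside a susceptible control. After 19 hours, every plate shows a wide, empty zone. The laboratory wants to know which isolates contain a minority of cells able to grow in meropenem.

At this stage, all six are undetermined. Surviving cells of OXA-48-like producers can form colonies so slowly that a zone looks empty overnight yet contains colonies the next day.

Record the diameters now, since only the 18–20 hour measurement determines the susceptibility category. Photograph the plates, reincubate them with the control, and compare them with the photographs at 40 hours in total. Discrete colonies of the same species at either reading make an isolate positive. Only a zone still clear at 40 hours is screen-negative. Report when colonies appeared.

Possible drug decay is handled with controls kept for the same 40 hours. The susceptible strain's zone must remain clear, or the run is repeated. Where possible, set up plates with a 10 µg meropenem plus 5 µg avibactam disk too. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme.

The evidence for this timing is limited, and very rare subpopulations can still escape detection. Confirm findings promptly by population analysis profiling and by comparing colony and parent minimum inhibitory concentrations.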